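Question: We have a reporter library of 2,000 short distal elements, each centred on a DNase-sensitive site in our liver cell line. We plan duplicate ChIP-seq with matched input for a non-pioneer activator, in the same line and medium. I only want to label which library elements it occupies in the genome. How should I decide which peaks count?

Best answer: Turning significant signals into "bound" labels can be risky, because a statistical cutoff isn't a validation rate. For activators like yours, a sizeable share of distal peaks can fall in closed chromatin, and those tend to fail follow-up tests. The reason is unknown, but they can mislead you only if closed regions are eligible for your list.

All your elements were chosen from open sites in these very cells, so there is nothing for an accessibility filter to remove. Call peaks against input at 1% FDR, remove the routine artifacts, check that the duplicates agree, and label the elements that overlap a peak.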